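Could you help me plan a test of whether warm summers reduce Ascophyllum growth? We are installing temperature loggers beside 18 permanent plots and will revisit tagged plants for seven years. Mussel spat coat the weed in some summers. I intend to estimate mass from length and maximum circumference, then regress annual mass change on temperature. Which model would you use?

Change the measurement before choosing a model. Mussels caught in the canopy enlarge maximum circumference, so variable settlement could masquerade as a temperature effect. Untangling their threads breaks shoots, creating losses yourself.

Record length L and circumference c at 2–3 cm above the holdfast. Calibrate ln(mass) = a + b ln(L × c) on about 200 off-plot plants, measured identically, then cleaned and weighed. Accept the weaker fit, back-transform with bias correction, and model changes in plot totals with plot and year random effects. The inflation is unquantified, so record fouling too.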